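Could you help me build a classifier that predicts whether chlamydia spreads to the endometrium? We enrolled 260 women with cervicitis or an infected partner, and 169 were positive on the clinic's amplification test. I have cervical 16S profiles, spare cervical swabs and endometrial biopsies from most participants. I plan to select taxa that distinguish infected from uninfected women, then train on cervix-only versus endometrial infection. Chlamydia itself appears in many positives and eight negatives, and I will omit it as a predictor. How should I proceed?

Settle the status of those eight women first, because both stages depend on the labels. Run replicate Chlamydia trachomatis qPCR on fresh extractions of their spare swabs and biopsies. Include blanks and women negative by both methods, since similar positivity there would undermine confirmation.

The clinic's test detects fewer organisms than sequencing needs, but its swab can miss an infection. At your 65% prevalence, 95% sensitivity and near-perfect specificity leave about 8% of negatives infected, or roughly eight women. Expect most of yours to confirm, although direct evidence is limited. Some could have endometrial infection, the very outcome you want to predict.

Relabel confirmed cases as infected and assign endometrial status separately. Women whose endometrial status is unresolved belong in the infected-versus-uninfected comparison, but stay out of the spread classifier. Keep all clinic positives as infected, even those without reads.

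Then select taxa and train within cross-validation folds, omitting chlamydial reads as planned. Repeat with the original labels to see how much the predictions depend on reclassification.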